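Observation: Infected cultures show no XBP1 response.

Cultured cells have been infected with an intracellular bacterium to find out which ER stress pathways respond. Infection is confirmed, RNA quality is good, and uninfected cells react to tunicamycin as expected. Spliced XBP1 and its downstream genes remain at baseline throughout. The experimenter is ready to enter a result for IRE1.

Every readout listed requires the ligase RTCB, and the only positive control used uninfected cells. Infection may reduce RTCB, leaving splicing flat while phosphorylated IRE1 signals to JNK. Enter "undetermined" for now.

**Action:** Prepare lysates with phosphatase inhibitors at about 1, 4, 8 and 20–24 hours. Keep the first harvest, since the signal can weaken later. Probe for IRE1 phospho-Ser724 and total IRE1, then normalise the infected phospho/total ratio to mock from the same hour. Assay RTCB, splicing and phospho/total JNK in parallel. Knock down IRE1 with independent siRNAs to authenticate the band and test the JNK response. Adding tunicamycin to infected cells can reveal whether they remain able to splice.

**Interpretation:** Phosphorylation consistently above replicate noise means IRE1 is active, with splicing listed as a separate result. "No detectable activation" requires both measures to be flat and the controls to work.

**Caution:** Support comes mainly from one epithelial model, results elsewhere are inconsistent, and RTCB's causal role is unproven. Confirm the pattern in your system before relying on it.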